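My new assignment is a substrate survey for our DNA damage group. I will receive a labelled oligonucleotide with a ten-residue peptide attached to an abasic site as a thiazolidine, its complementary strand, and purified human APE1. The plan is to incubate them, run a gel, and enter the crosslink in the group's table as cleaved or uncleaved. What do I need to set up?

One reaction in the usual buffer cannot justify "uncleaved". APE1 hardly touches a dipeptide-thiazolidine at 10 mM MgCl2 and pH 7.5, even at micromolar levels, yet tens of nanomolar will cut it slowly at 0.1 mM MgCl2 and pH 6.8. Magnesium is the chief obstacle, and pH is the lesser one. Ten residues may behave differently from two, but finding out costs me only a few tubes.

First, I'll make two buffers, each with 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. One gets 20 mM HEPES-NaOH pH 7.5 and 10 mM MgCl2. The other gets 30 mM HEPES-NaOH pH 6.8 and 0.1 mM MgCl2. I must add up the EDTA from my stocks, because a little could bind most of that magnesium.

Second, I'll keep the adduct away from heat. One workable way to anneal is ten minutes at 4°C, with 60 fmol of labelled strand and 200 fmol of complement per 10 µl reaction.

Third, I'll titrate APE1 at 30°C. With 6 nM dipeptide duplex, the low-magnesium reaction levels off at 10–20 nM, probably because something after binding sets the pace. I'll find my own plateau, stay there, and sample from 5 to 40 minutes, going longer if needed.

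Fourth, I'll run 20% urea-PAGE and measure the adduct band, since stray AP DNA gives the same 5′-labelled product. The adduct must survive without enzyme and with APE1 plus 10 mM EDTA. Plain AP and lesion-free duplexes go alongside.

Fifth, I'll repeat with a 3′ label to separate incision from exonuclease action and AP cleavage. I want a downstream fragment that the peptide holds back relative to the AP product. An AP-sized band alone points to reversal or contamination.

If that slower fragment appears, I'll enter "cleaved" and name the buffer. If the adduct outlasts excess enzyme and long incubation in both while the AP control is cut, I'll enter "resistant in these two buffers".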